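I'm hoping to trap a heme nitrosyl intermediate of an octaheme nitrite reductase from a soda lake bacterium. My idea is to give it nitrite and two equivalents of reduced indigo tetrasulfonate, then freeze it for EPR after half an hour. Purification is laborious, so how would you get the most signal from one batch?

First test whether an NO donor helps. In a variant of the pentaheme cytochrome c nitrite reductase, donor plus another hour yields two to three times the 30-minute signal, though your enzyme may behave differently.

Set up two capped anaerobic 1 mm cuvettes with 10 µM enzyme, 2 mM nitrite and 20 µM reduced dye. After 30 minutes, add 300 µM DEANO to one and matching solvent to the other. Follow both for an hour, correcting for dye and nitrite. If DEANO clearly gives more nitrosyl, use it and freeze at the plateau. If not, omit it and tune the time or reductant before scaling up.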